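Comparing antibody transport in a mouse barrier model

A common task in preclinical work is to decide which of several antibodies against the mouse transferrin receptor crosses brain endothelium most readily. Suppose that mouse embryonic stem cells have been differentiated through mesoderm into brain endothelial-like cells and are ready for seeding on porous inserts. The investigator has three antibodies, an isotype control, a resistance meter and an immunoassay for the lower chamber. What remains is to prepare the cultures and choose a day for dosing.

Allow these cells about a week on the inserts. The two-day schedule familiar from human iPSC models catches them while their junctions are still tightening, so leakage makes good and poor antibodies look alike.

Coat with 80 µg/mL collagen IV and 20 µg/mL fibronectin. Although brain endothelium secretes laminin-511, expect only about half the resistance on it. Seed 1 × 10⁶ cells/cm² and change the medium daily, maintaining 10 µM retinoic acid, without which the barrier stays weak.

Follow transendothelial electrical resistance, calculated as (resistance − blank resistance) × area. Low values on days 2–3 are normal and should more than double by the end of the week. Dose on the plateau, within days 5–10 and usually on day 7 or 8, using inserts that reach 300 Ω·cm².

Divide the receiver accumulation rate by area and donor concentration to obtain Papp. Correct for the cell-free filter with 1/Pe = 1/Papp − 1/Pblank, and compare against the isotype control.

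This guidance rests on one cell line, so chart the resistance of any new line first.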